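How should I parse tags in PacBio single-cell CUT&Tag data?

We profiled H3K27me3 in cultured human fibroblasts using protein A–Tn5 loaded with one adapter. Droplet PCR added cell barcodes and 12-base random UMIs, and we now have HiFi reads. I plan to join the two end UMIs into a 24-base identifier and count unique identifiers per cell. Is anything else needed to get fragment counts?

Your identifier will usually contain the same UMI twice. With one adapter, the two ends of a strand are complementary. They probably pair briefly, allowing an untagged 3′ end to extend over the barcode and UMI at its own 5′ end. You get different UMIs when a second primer tags the other end. This happens during PCR, so neither antibody targeting nor your choice of sequencer prevents it.

Plan on roughly 80% of dual-barcode reads matching, and treat them as good data. I would process them as follows.

1. Pull out both tags and reverse-complement one. Correct the cell barcodes against each other, putting irreconcilable pairs aside as possible chimeras.
2. Make a histogram of edit distances between paired UMIs. Look for a tall peak at zero and a low, broad one around 7–8.
3. Shuffle UMIs among each cell's reads, and place a cutoff between the peaks where few shuffled pairs pass. True copies agree exactly with probability about (1−e)^(2L), for per-base error e and length L. Even at 0.1% error, exact matching would miss about 2% of yours.
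4. Retain matched, unmatched and single-barcode reads. Use one UMI to correct the other only in matched reads, for example by favoring the higher-quality base.
5. Count fragments by cell barcode and insertion coordinates. Repeated priming could attach new UMIs to copies of one fragment, inflating your proposed count. Check how many UMIs occur among duplicates before trusting them.

Matches should greatly exceed the shuffled rate, while the broad peak should resemble the shuffled distribution. Matched reads should show varied UMIs and align once. An insert followed by its reverse complement is a separate, artifactual product. If you find few matches, inspect orientation and extraction first.

The hairpin explanation is an inference, and the 80% figure rests on mammalian cells on one microfluidic platform, so let your histogram determine your own split.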